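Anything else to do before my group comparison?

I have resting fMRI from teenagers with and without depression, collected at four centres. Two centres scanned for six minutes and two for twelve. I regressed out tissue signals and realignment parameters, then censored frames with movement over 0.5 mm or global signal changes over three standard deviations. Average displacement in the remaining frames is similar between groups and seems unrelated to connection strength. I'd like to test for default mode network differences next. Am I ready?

Best answer:

Not quite, because you haven't checked whether connectivity depends on how much data each teenager lost. Your average leaves out the very movements that triggered censoring, and it doesn't count frames lost to signal jumps. Someone who lurches often but lies still in between can look like your best participant while having much noisier or biased estimates.

Run a QC-FC analysis that includes data loss:

1. Make three columns per person: mean displacement over retained frames, number of censored frames and proportion retained. The last two are the ones you're missing, and they give equivalent tests wherever scan lengths match.

2. Pick 1,000 random grey matter voxels, the same for everyone, and calculate all their pairwise connections. Correlate each connection with each column across participants. Do this centre by centre, since site differences can confound pooled results.

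3. Shuffle each column among participants many times to build its null distribution. Calculate the area under the lower of the observed and null density curves. You want over 95% for every column. A pass on motion doesn't excuse a failure on the others.

4. If anything fails, reconsider your denoising and plot each person's connectivity distribution, which should peak near zero with a slightly positive mean. Drop corrupted scans, unfixable normalisation failures and extreme outliers. Using your sample's quartiles and interquartile range, extreme means retention below Q1 − 3 × IQR or motion above Q3 + 3 × IQR. Judge loss by proportion, because counts would penalise your twelve-minute scans.

5. Rerun all three checks. If one still fails, consider removing people one at a time, lowest retention first, and stop once everything passes. If you'd lose many, change the denoising instead.

6. Settle all this before looking at depression effects, and report every overlap before and after exclusions.

The 95% line is a convention with limited evidence behind it, and exclusions tuned to reach it make a pass less convincing. Passing suggests little widespread linear association with these measures, but individual connections could still be affected.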